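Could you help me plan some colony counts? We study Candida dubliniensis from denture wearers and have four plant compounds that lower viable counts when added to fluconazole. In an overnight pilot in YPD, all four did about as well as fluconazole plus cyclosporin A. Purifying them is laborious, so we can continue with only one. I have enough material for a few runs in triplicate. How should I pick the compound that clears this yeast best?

Pick the one that leaves the fewest viable cells at 72 h relative to the inoculum. Your overnight tie leaves that open. In C. albicans, cyclosporin combinations can kill well for a day and then regrow, while an equally fast partner keeps counts at the detection limit. That evidence is limited and may not transfer to your species, so begin with a check.

1. Read the MIC of fluconazole alone at 24 and 72 h. A rise of more than twofold indicates tolerance, the slow growth you want to abolish. Without that shift, this comparison may tell you little.
2. Inoculate triplicates near 10⁵ CFU/ml. Include untreated cells, each drug alone and each combination. Keep cyclosporin as an early reference, and try fluconazole plus brefeldin A as a reference for sustained killing.
3. Sample at 0, 24, 48 and 72 h, even from cultures that seem cleared.
4. Wash the cells, restore the sample volume and spread 100 µl on drug-free agar, giving a limit of 10 CFU/ml. Plate a broad dilution series too, so that regrown cultures remain countable.
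5. Rank by log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally fungicidal.
6. Report first-day killing separately, along with rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU). Compare rebound with the spread of your triplicates.
7. Treat compounds below detection as tied, and separate them with lower doses or larger plated volumes. Run longer if the order is still changing.
8. Confirm your favourite in a 72 h dose matrix. Resuspend the wells, spot 2 µl on drug-free agar and incubate for 24–48 h.

Blank spots support killing but can miss sparse survivors. Whether the compound works in a mouth will need separate testing.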